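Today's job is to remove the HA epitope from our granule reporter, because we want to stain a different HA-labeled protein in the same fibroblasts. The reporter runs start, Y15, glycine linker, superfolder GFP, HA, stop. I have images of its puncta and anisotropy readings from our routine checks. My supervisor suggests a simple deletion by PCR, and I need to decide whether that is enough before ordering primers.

Low anisotropy and puncta both depend on Y15 assembling, which it can do poorly as a protein's last residues. Deleting HA would worry me if that left Y15 at the C-terminus. Ours sits at the N-terminus, so the deletion merely makes the protein end in GFP.

I'm also keeping superfolder GFP, whose weak dimerization probably helps make clusters visible. A strict monomer might look diffuse despite low anisotropy.

I'll order the primers, delete HA, sequence the plasmid and run our usual imaging and anisotropy checks. No replacement tail is needed.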